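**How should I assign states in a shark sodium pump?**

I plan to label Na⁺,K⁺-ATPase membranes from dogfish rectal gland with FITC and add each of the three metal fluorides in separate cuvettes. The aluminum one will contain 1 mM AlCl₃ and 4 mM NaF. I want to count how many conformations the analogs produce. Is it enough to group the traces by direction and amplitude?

**Best answer**

Grouping them straight away could give you one conformation too many. On FITC-labeled gastric H⁺,K⁺-ATPase, your aluminum recipe produces a deep drop that looks more like interference than a separate state. By comparison, beryllium fluoride and true E2P brighten that enzyme by roughly 7–8%, and magnesium fluoride dims it by about as much. A shark sodium pump will not necessarily do the same, so test your preparation first.

1. Set up native labeled membranes, a denatured portion of the same batch, and free dye. Use the same buffer and aim for similar starting intensities.

2. Record baselines, then add the exact aluminum mixture you intend to use. Make sure the final pH matches in all three, because fluorescein is sensitive to pH, and allow for dilution.

3. Treat dimming of either the denatured sample or the free dye as interference. Neither can enter a catalytic state. Do not skip the denatured membranes, as an effect on attached dye would not always be expected to show in solution.

4. Run an aluminum dose series and a time course on native membranes, measuring fluorescence and inhibition under matching conditions. Assay potassium-stimulated p-nitrophenyl phosphate hydrolysis, since the label prevents ATP from binding.

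5. Overlay the results. A conformational signal should develop at the doses and times at which activity disappears. Merely showing that the pump is inhibited is insufficient: the labeled gastric enzyme retains nearly normal sensitivity to all three analogs despite its questionable trace.

6. Record beryllium fluoride and magnesium fluoride beside a true E2P reference, starting with 5 mM MgCl₂ and 5 mM phosphate.

Include the aluminum trace in your count only if neither control dims and the curves agree. If it fails either test, count states from the other traces and take the aluminum complex to structural analysis or radiolabeled ouabain binding, reporting the latter as a property of the ouabain-bound pump.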